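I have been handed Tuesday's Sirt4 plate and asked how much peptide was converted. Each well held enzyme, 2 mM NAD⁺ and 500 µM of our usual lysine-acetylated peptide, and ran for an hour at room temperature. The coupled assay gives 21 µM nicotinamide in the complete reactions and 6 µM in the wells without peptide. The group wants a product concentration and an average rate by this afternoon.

Can I count each nicotinamide as one converted lysine? Nicotinamide leaves before the acyl group comes off, so the two totals can differ. The case to remember is Sirt4 with a hydroxymethylglutaryl (HMG) peptide, which stimulates the enzyme to hydrolyze NAD⁺ while the lysine stays modified. A well without peptide cannot reveal that extra turnover. With such a substrate, I would need to calibrate the signal against peptide conversion measured by HPLC or LC-MS.

These wells contained acetylated peptide, though. With that substrate, Sirt4 releases about one nicotinamide per deacetylation, so the ordinary calculation applies and I have no reason to scale it down.

Subtracting the blank gives 21 − 6 = 15 µM nicotinamide, which means about 15 µM deacetylated peptide. That is 3% of the starting material and leaves about 485 µM acetylated. Dividing by 60 minutes gives an average rate of 0.25 µM per minute. I will send those numbers to the group along with the reaction conditions.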